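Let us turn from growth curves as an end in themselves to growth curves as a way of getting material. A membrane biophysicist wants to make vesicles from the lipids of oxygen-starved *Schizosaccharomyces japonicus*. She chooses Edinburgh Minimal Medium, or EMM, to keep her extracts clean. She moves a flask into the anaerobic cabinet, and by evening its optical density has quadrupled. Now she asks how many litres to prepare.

She cannot tell yet, because even an obligate aerobe can divide briefly on lipids made in air. Her yeast does grow anaerobically without added sterols, sometimes about as fast as in air when given EMM at 37 °C. But laboratories disagree about EMM, and we don't know why. So, in her place, grow an anaerobic EMM preculture, dilute it into fresh oxygen-free EMM, and measure rate and plateau under your intended conditions. Scale up from that. If growth stalls, your tested options are yeast extract with supplements and buffered, supplemented yeast nitrogen base.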